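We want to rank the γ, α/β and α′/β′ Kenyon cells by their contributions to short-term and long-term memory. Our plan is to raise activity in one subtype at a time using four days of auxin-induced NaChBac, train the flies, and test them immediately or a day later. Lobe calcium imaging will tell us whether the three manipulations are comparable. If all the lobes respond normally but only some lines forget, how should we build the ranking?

A quick ranking could label a subtype as sensitive to excess firing when it has actually lost spikes. Four days of adult NaChBac strongly suppresses Kenyon cell spiking while axonal and dendritic calcium looks normal. Matching lobe signals therefore cannot show that your manipulations are comparable.

For each driver, patch somata in vivo at the induction times used for training and testing, alongside identically induced flies without the channel. Hold near −60 mV and step from −40 to +100 pA, in 10 pA increments lasting one second each. Compare counts of fast, narrow spikes, checking them by eye and rejecting plateaus.

If you cannot record, average ΔF/F across several odours and all of that subtype's cell bodies, including non-responders. A drop can reveal a deficit, but an unchanged mean does not show preserved spiking.

NaChBac leaves plateaus and some learning, so spared memory does not prove that a subtype is dispensable. Put each memory score beside that line's measured change in spiking, and build the comparison from those pairs.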